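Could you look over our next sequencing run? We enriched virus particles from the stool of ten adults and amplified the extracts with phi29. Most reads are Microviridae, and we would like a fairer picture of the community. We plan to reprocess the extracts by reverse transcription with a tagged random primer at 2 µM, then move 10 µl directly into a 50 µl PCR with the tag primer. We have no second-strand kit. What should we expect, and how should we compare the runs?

Expect a similar or somewhat higher Microviridae share. Your new workflow, sequence-independent single-primer amplification (SISPA), recovers single-stranded DNA (ssDNA) viruses from enriched stool without separate second-strand synthesis. Although phi29 favors small ssDNA circles, dropping it does not reliably reduce them.

Start by tracing the primer. Its maximum concentration in the PCR is the reverse transcription concentration times the transferred volume, divided by the PCR volume. Yours is 2 × 10 / 50 = 0.4 µM, a normal working concentration. Reverse transcriptase copies DNA, ssDNA accepts primers while duplex genomes stay closed, and leftover primer can supply the second tag. This explanation is plausible but untested. Keep handling consistent, since adding a cleanup, or heat denaturation with tagged Klenow extension, could change the outcome.

Next, decide whether switching serves your goal. SISPA may yield more viral reads, whereas phi29 may give longer contigs, more complete genomes, and less ribosomal contamination.

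Map both runs to your assemblies combined with a gut virus catalog, and include RNA virus references before interpreting a low RNA share. Compare each adult with themselves, because people generally differ more than enriched workflows do, and an occasional donor is rich in double-stranded viruses. Summarize by family and genome type, then repeat without Microviridae and Caudoviricetes to reveal differences they mask.

Above all, do not take agreement between the runs as proof of true abundance, because both may favor ssDNA. Save some extract now for quantitative PCR or for ssDNA-compatible libraries without preamplification. A standard unamplified library would mislead you, since it underrepresents ssDNA.

The evidence is limited and results vary among laboratories. Before committing all ten extracts, add known amounts of single- and double-stranded control DNA to a few aliquots and see how each workflow shifts their ratio.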